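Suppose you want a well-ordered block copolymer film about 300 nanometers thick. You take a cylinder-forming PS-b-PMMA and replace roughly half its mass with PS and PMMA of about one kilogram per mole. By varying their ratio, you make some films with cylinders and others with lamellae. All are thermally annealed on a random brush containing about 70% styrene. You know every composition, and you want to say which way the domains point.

Most of you would look up the neutral brush: about 70% styrene for cylinders, and 55–60% for lamellae. You would tell me that the cylinders stand and the lamellae lie down. For these blends, expect the reverse.

Why? Those numbers describe neat copolymers. Chain ends like a hard wall, and your additives have many ends for their mass, so they probably crowd the substrate.

Sketch each orientation and ask three questions. Which homopolymer is locked out? How much of it is there? Does the brush repay that cost? Lying cylinders lock out a little PMMA, but put plenty of PS against a brush that likes it. That is affordable. Lying lamellae lock out far more PMMA, so they mostly stand instead, even through 300 nanometers.

Now, the enrichment is an inference, and the evidence comes from a narrow set of conditions. Check your own film. Follow the primary GISAXS peak, q*, from low loading. Lying cylinders give a strong in-plane peak near 0.87q*, and standing lamellae give integer multiples without a ring. Then examine a cross section.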